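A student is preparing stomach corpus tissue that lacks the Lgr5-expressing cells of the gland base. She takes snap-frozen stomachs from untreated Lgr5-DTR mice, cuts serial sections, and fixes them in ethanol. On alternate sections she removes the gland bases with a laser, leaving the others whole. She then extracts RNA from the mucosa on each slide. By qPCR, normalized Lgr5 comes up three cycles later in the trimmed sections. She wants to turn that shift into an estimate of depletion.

Reading three cycles as a threefold drop would understate the depletion, because each cycle doubles the product.

Let f be the fraction of cells expressing Lgr5 and m their average transcript content. With a stable reference gene, normalized signal is roughly proportional to f × m. The ratio between preparations is therefore:

R = (f trimmed ÷ f whole) × (m trimmed ÷ m whole).

R tracks cell abundance when the second factor is near one. That condition can fail in living Lgr5-DTR mice after three days of diphtheria toxin. Surviving cells apparently induce Lgr5 and can cancel the decline altogether, so chief cells must be counted by gastric intrinsic factor staining. Not every laboratory sees this, so test it against counts in any such experiment.

Here the tissue was frozen and fixed before anything was removed. The remaining cells could not respond, and the ordinary reading holds. With efficient primers, R = 2^(−3) = 0.125. She can report nearly 90% depletion of Lgr5 signal and attribute it to the cells she cut away.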